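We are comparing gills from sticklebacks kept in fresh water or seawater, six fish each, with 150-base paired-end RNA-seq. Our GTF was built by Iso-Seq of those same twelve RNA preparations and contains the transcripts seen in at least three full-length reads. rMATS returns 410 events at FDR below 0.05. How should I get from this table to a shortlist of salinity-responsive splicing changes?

Most people would filter on FDR, coverage and change in inclusion, then rank what remains, and here that is right.

Extra work is needed when an annotation lists isoforms the samples lack, as multi-tissue references do. rMATS makes event templates from those entries, so its significant list can grow with both real events and nonexistent structures. A strict P cutoff leaves some of the false ones, and each path then needs its own verification. Your transcripts, however, were all observed at full length in the very RNA you are comparing. Their paths already have that support, so a second run with a pruned annotation would add little.

Go ahead with ordinary thresholds:

1. Keep events with FDR below 0.05 and an absolute inclusion difference of at least 0.1.
2. Require reasonable coverage, such as an average of ten junction reads per fish in each group.
3. Rank by effect size, checking that no single fish drives the difference.
4. View sashimi plots for the leaders and confirm your favourites by RT-PCR, as you normally would.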